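Dear student,

Immunologists use two surface proteins to sort ordinary helper T cells from regulatory ones. In blood, cells carrying both are mostly ordinary. In breast tumours they can resemble regulators, possibly because they are converting, so the blood rule mixes the groups. A sorting rule is only dependable where it has been checked.

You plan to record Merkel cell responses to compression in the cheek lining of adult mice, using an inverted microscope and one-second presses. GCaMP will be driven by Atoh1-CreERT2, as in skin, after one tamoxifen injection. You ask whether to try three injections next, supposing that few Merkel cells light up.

Your label, too, is leaving the tissue that earned it its reputation, and unfamiliar neighbours may share it. Skin is your blood and cheek your tumour. If other cells glow, extra injections could simply give you more responses to credit wrongly.

In palate and gingiva, on limited evidence, this driver can label mostly non-Merkel cells, which also respond to compression. More tamoxifen is unlikely to improve that proportion. For cheek this is a suspicion, so stain whole mounts for GFP and the Merkel marker keratin 8, and measure how much of the label carries both. I would try VGLUT3-Cre next, give it the same test, and analyze individual cell bodies only once nearly all the label proves keratin 8 positive.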